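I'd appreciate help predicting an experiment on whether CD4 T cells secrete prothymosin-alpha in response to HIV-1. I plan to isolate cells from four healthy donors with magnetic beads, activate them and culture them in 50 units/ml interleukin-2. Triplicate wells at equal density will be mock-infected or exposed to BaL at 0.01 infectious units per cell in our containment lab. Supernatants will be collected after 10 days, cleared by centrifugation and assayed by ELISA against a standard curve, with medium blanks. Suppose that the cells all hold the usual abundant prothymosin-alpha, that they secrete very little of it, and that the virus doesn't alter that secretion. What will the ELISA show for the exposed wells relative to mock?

The ELISA measures extracellular prothymosin-alpha however it got there. With a large intracellular pool and little secretion, leakage from even a small fraction of cells will dominate the signal. Over ten days, BaL will spread through the CCR5-positive activated cells despite the low inoculum, killing many of them. Mock cultures will lose some cells too, but infection adds to that death. Centrifugation removes cells and debris while leaving the released protein, and medium blanks cannot correct for it.

Measure LDH release and viability alongside, and sample earlier, to assess this leakage. The exposed wells will most likely read higher than mock, by a donor-dependent amount, because of cell death, even though secretion is unchanged.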